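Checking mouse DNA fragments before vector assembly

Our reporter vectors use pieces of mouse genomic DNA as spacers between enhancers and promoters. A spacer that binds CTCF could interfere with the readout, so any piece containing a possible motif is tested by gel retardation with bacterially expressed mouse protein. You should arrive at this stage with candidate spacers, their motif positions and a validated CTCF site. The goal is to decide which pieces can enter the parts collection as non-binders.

The customary reagent is the zinc-finger domain alone, but its failure to shift a spacer may not mean that CTCF cannot bind there. The corresponding Drosophila domain can overlook sites recognised by the entire protein. That does not establish the same weakness in mouse CTCF, so we check by using both forms. The check matters because we accept parts on a negative result.

1. **Prepare full-length GST-CTCF as well as the domain fusion.** This is the step that guards against wrongly approving a spacer. Active full-length fly protein can be made in E. coli, so attempt the mouse version before assuming it is too large.
2. **Inspect both on a denaturing gel.** A badly degraded preparation is effectively another truncation. Try inducing in cooler conditions if necessary.
3. **Convert amounts to picomoles by dividing nanograms by kDa.** Matching by weight would favour the smaller protein.
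4. **Label 150–250 bp probes and titrate each protein.** Begin near 0.2 µg of the larger fusion and the molar equivalent of the smaller. A single dose could miss weak binding.
5. **Bind for 15 minutes at room temperature.** Start from the fly buffer, which is PBS (pH 7.4), 5 mM magnesium chloride, 1 mM zinc chloride, 1 mM DTT, 0.1% NP-40, 10% glycerol and 200 ng/µl poly(dI-dC). Zinc supports the fingers, and the polymer absorbs nonspecific binding.
6. **Include the validated site, unrelated DNA and GST alone.** These reveal inactive protein, indiscriminate binding and tag effects.
7. **Use 3.5% native polyacrylamide in TAE at 4°C and 12 V/cm for three hours.** Bulky complexes need an open gel.
8. **Judge by the full-length lanes.** Approve a spacer only if it remains free throughout a titration that shifts the validated site. With clean controls, reject one that shifts even if the domain ignores it. Mutate the motif if specificity is uncertain.
9. **Record the verdict as an in vitro result.** Occupancy in cells needs separate testing.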